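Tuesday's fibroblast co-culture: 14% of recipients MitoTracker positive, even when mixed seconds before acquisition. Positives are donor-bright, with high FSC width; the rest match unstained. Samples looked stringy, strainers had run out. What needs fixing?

Fix the clumping, because your 14% is almost certainly donor and recipient doublets. Transfer can't happen in seconds, and donor-level brightness with high FSC width means two cells are passing together. Dye leakage would have shifted the other recipients too. The stringiness is probably DNA from damaged cells gluing them together.

Harvest gently, avoiding prolonged trypsinization, and spin at about 300 g for five minutes. Treat with DNase I at 100 µg/mL for 10 to 15 minutes at room temperature in HBSS with calcium and magnesium. Then wash into cold calcium-free PBS with 1% BSA and 2 mM EDTA, keeping that order because EDTA inhibits DNase. Aim for about a million cells per mL, filter through 35 to 40 µm mesh just before acquisition, and run slowly. Borrow strainers if necessary, or use filter-cap tubes or nylon mesh.

Add a viability dye and gate singlets on both FSC and SSC width before scoring recipients. Try those singlet gates on Tuesday's files too, as the data may be salvageable.

Repeat the freshly mixed control first. It should fall to near zero, and whatever remains is your background. If donor-bright events persist, sort a few and look under the microscope, or give the donors a separate cytoplasmic label so you can exclude any event containing a whole donor.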